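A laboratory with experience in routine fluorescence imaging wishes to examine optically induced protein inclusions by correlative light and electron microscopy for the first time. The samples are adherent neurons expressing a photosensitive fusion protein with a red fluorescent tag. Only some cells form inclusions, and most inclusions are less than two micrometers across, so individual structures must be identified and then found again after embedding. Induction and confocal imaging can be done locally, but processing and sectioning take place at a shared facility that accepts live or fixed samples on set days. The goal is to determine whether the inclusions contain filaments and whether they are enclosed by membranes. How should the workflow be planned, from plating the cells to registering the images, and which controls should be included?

The best approach is to induce, fix and image locally on gridded dishes, then deliver fixed samples, so inclusions cannot dissolve or move in transit. Agree on the protocol with the facility and run one pilot dish first.

- Plate sparsely on coated, gridded glass-bottom dishes, and keep them dark until induction.
- Fix immediately afterward in 4% formaldehyde with 0.1% glutaraldehyde in 0.1 M phosphate buffer for 30 minutes. Do not permeabilize.
- Record brightfield grid maps and confocal stacks at 0.2 to 0.3 µm steps for 10 to 15 cells. Hoechst and MitoTracker Deep Red, the latter loaded before fixation, provide landmarks.
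- Postfix in 2.5% glutaraldehyde only after imaging, because it autofluoresces.
- Request reduced osmium, uranyl acetate, flat embedding and serial 70 nm sections on slot grids. The grid imprint guides trimming.
- Register in ec-CLEM or BigWarp using mitochondria and nuclei, leaving out the inclusion itself to avoid bias. Check for mirroring.

Include unilluminated expressing cells, illuminated cells expressing the tagged photoreceptor alone, and inclusion-free neighbors, across three cultures. Image some cells before and after fixation to confirm that it neither creates nor removes puncta.

Claiming enclosure requires following the membrane through serial sections. Filaments can be obscured in dense material, so use tomography of 200 to 300 nm sections for ambiguous cases, and cryo-electron tomography if native structure is essential.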